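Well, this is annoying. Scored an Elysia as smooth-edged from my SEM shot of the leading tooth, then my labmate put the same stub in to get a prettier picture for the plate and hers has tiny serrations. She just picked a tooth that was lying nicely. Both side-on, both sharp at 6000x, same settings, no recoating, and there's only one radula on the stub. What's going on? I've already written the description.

Most likely both pictures are right. One Elysia radula can carry both smooth and finely denticulate teeth. Wear may contribute, but an old tooth can have denticles when the leading tooth has none.

Put the stub back in, locate her tooth, and image every accessible, fully formed tooth in both limbs, scoring each by position as denticulate, smooth or unscorable. Tilt at higher magnification before calling any smooth, including yours, since dried residue can bury denticles and the blade can hide an offset row. Wear fits if unused teeth are consistently serrated and used ones smooth across several adults. Denticles confined to small, old teeth near the ascus may be a juvenile feature. If they're scattered, leave the cause open.

If yours stays smooth, you probably only need to write "cutting edge smooth or finely denticulate within one radula", add counts per limb and show both pictures with tooth positions. Check your diagnosis too, since smooth teeth alone won't separate this species.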